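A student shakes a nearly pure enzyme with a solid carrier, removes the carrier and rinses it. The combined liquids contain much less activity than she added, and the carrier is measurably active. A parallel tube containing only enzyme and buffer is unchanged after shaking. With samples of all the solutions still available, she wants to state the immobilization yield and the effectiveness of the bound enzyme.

**1. Does the parallel tube prove that the missing activity was bound?**

No. It shows only that the enzyme tolerates shaking alone. With carrier present, enzyme can become inactive while staying dissolved. She can detect this by comparing units per milligram of protein before and after loading. Binding alone leaves that ratio unchanged.

**2. What should she measure and calculate?**

She needs total protein added, P₀, and total protein in the combined liquids, P₁, using carrier-shaken buffer as the blank. She should exclude precipitation, which mimics binding. Yield is (P₀ − P₁)/P₀. Multiplying P₀ − P₁ by the original specific activity gives the activity expected on the carrier. Effectiveness is the observed carrier activity, assayed under the same conditions, divided by that expectation.

**3. If half the missing activity was lost in solution, how wrong would activity alone be?**

She would credit the carrier with twice the enzyme it holds, doubling yield and halving effectiveness. Such an error is realistic, but too little is known to apply a standard correction. She must measure her own.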